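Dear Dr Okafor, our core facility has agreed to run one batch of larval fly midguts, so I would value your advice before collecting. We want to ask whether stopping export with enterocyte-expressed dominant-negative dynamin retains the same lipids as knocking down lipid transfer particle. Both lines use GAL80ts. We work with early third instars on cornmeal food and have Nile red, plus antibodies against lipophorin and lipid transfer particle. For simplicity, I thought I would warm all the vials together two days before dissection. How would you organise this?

Give the dynamin larvae their own short induction, about 6 hours. Their droplets increase within 3 hours, fill much of the posterior midgut by 6 and are strongly depleted by 24. After two days, you might measure normal or low triglyceride despite a working block. Export seems to fail first, with uptake perhaps following, although that explanation has not been tested. Your knockdown causes lasting retention and can keep its longer schedule.

1. Locate the window before using your facility slot. The timings above are qualitative and come from second instars, so yours may differ. On your cornmeal food, stain third instars with Nile red at 0, 3, 6, 9, 12 and 24 hours after moving from 18°C to about 29°C. Include driver-only larvae.
2. Select the first time at which loading looks like a lipophorin knockdown. If you cannot run the pilot, take 6 hours.
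3. Grow the dynamin larvae at 18°C until almost the harvest stage, then put them on prewarmed food so that induction starts promptly.
4. Offset the transfers to match your dissection pace. For example, pools shifted at 08:00 and 08:30 are dissected at 14:00 and 14:30. Give each line its own identically shifted driver-only controls.
5. Measure total triglyceride in spare guts so the facility can scale its internal standard. Expect an increase, but do not estimate its size from pictures. Normalise the final values to polar lipid.
6. Stain siblings on collection day. In the dynamin guts, look for droplets, lipid transfer particle accumulating at enterocyte boundaries and unchanged lipophorin distribution. If loading is poor, examine earlier times before extending induction or abandoning the line.
7. Compare species proportions as well as totals. One block will have lasted hours and the other days, so a difference in total triglyceride alone would not show that they act differently.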